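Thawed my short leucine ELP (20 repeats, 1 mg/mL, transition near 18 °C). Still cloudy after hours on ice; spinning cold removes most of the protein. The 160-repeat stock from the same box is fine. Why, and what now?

My best bet is that it aggregated during freezing or thawing. As ice forms, protein and salt concentrate in the remaining liquid, which can push an ELP through its transition even in the cold. A thaw above 18 °C would add to that. Short leucine-rich chains can then stay aggregated even on ice, especially above roughly 0.4 mg/mL, while long ones usually redissolve.

The other possibility is that extra salt, from a buffer mix-up or evaporation, has lowered the transition below ice temperature. To tell them apart, dilute a little of the cloudy sample fivefold in ice-cold water. Clearing within minutes points to salt or concentration, and dialysis into fresh cold buffer should fix it. Persistent particles point to trapped aggregates.

Keep the pellet, since that's most of your protein. For aggregates, I would do the following:

- Resuspend it in ice-cold water or buffer below 0.4 mg/mL and bath sonicate for 30 minutes to break up the particles, keeping the bath iced. This doesn't work in every lab, so check a portion first by cold DLS (under about 10 nm, unspun) or a trial spin.
- If it's still insoluble, add more cold liquid and sonicate again, or rock it overnight at 4 °C.
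- Dissolve whatever remains in 6 M guanidine hydrochloride or fresh 8 M urea, allowing a few hours to overnight. An ELP alone has no fold to lose.
- If you used denaturant, dialyse at 4 °C into low-salt buffer, lowering the denaturant in steps. Use a 2 to 3.5 kDa membrane, as the chain is only about 9 kDa.
- Spin cold at 16,000 g for 15 minutes, then check the concentration, the cloud point and, if available, cold DLS. Run a gel too, to exclude degradation.

If it won't dissolve or comes straight back out, use another aliquot or make a fresh prep. In future, snap-freeze small aliquots in water or low-salt buffer, thaw them in ice water, sonicate on ice before any spin and add salt just before use. Test one aliquot that way before freezing the whole batch, and keep it cold, since room temperature is above its transition.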